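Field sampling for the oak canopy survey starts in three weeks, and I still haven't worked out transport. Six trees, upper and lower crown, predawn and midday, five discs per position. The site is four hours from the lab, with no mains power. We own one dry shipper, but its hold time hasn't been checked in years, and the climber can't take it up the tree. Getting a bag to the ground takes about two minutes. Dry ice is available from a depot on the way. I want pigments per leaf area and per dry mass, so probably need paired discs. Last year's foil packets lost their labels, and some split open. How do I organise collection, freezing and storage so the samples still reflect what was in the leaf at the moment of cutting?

Freeze in the crown if you can, because xanthophylls shift within two minutes in a dark bag.

1. Test the shipper now. Charge it fully, pour off free liquid and log weight and temperature daily. Aim for twice the trip length. If it fails, use dry ice throughout, allowing roughly 5 kg daily plus reserve.

2. Prepare for 24 collections, giving 120 pigment discs and 120 paired mass discs. Use cryovials with cryogenic labels, plus spares.

3. Send up a small, tethered, vented cooler of crushed dry ice holding prechilled vials in a metal block. Punch attached leaves in their natural light and freeze within seconds. Keep dry ice out of the vials, and use a dim headlamp before dawn.

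4. Punch each mass disc across the midrib from its partner, avoiding major veins. Dry these in envelopes at 65 °C to constant weight, and record the punch diameter.

5. Transfer frozen vials to the shipper at ground level, logging time and light. Transport coolants secured and ventilated, apart from passengers, then store samples at −80 °C and extract without prior thawing.

If the climber cannot carry a cooler, haul it up on a separate line. Rehearse on one local tree first.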